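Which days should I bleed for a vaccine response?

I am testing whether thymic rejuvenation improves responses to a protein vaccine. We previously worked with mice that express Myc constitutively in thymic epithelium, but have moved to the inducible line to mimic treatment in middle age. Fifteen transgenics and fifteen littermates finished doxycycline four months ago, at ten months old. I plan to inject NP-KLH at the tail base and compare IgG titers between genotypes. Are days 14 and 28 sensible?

**Best answer:** Your switch to the inducible line matters more than the bleed dates. Constitutive Myc prevents involution, so genotype was enough. Late induction restores the organ in only around a third of animals, and reporter expression looks the same either way. Your fifteen may contain just five responders, whose titers would be buried in the group mean.

Before injecting, measure every thymus by ultrasound. Establish the scale in spare unvaccinated young, aged and induced mice by regressing thymic cell number on volume, then fix a boundary, such as the volume matching 1.5 times average aged-control cellularity. Compare transgenics above it with those below it and with treated littermates, keeping young mice as a reference. Give the responder share, baseline condition and combined genotype result too, since regrowth wasn't assigned at random.

If you need fifteen responders, induce at least 45 in total. The one-third figure is loosely known, and your scans will refine it.

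Also reconsider the route. The tail base drains to inguinal nodes, where naive T-cell recovery may be minimal, so check them by flow cytometry. Better antibody responses are established only for the constitutive line.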